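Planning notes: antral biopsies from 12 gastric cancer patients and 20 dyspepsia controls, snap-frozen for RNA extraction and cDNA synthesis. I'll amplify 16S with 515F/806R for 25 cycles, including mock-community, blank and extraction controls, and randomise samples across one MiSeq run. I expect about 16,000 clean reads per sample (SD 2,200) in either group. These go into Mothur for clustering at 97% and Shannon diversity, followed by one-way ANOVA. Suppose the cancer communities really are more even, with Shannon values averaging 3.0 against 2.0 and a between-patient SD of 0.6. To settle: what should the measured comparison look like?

One thing worth checking is whether read depth could distort the comparison, since deeper samples reveal more rare taxa. Your groups have the same expected depth, though, and most samples should fall between roughly 12,000 and 20,000 reads. Shannon diversity is driven mainly by the commoner taxa, and its sampling bias is roughly the number of taxa divided by twice the read count. With 300 OTUs, that is about 0.01, and it varies by only a few thousandths across your range. It cannot create or hide a difference of 1.0.

Reagent contaminants could also add diversity to biopsies with few bacteria. They would need to supply a substantial share of the reads to matter at this scale, which your blanks and extraction controls should expose.

You should therefore see Shannon values near 3.0 in cancer and 2.0 in controls, with some overlap between individuals. The standard error of the difference is 0.6 × √(1/12 + 1/20), or about 0.22, giving a 95% confidence interval of roughly 0.55 to 1.45. A typical ANOVA result would be F(1,30) near 21 and p around 0.0001, with power of about 99%. Because you are sequencing cDNA, describe this as higher diversity in the rRNA-weighted community.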